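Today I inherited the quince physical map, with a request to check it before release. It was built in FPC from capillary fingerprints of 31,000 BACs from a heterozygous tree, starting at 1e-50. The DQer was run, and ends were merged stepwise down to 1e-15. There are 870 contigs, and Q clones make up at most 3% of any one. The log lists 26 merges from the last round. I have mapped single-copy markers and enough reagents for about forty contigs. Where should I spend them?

I should test the 26 weakest merges first, as usual. That order would change if contigs still held about 20% or more Q clones after DQing, which can signal false joins formed in the initial build and strong enough to survive stricter cutoffs. Mine reach only 3%, so that warning is absent. I will type several clones on each side of each merge and undo it if at least two per side map to different regions. Experience with Q fractions varies between labs, so I will check this choice by spending the remaining reagents on random contigs.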